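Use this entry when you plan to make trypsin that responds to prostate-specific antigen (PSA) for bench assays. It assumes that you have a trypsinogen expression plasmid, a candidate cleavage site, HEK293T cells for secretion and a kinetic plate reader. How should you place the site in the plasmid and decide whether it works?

1. Join signal peptide, complete native propeptide, PSA site and mature trypsin, so cleavage exposes the N-terminal isoleucine. Deleting the acidic propeptide can sharply reduce activated trypsin's activity and make good sites look poor.
2. Make an identically tagged site-only version, because the benefit might vary between sites.
3. Give equal amounts 10 μg/mL PSA at 37°C for about four hours. Compare Vmax with untreated samples, since background persists, and follow weak responders for 24 hours.
4. Remember that enterokinase still activates the longer construct. Unless your protein must stay off around enterokinase, keep the propeptide.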